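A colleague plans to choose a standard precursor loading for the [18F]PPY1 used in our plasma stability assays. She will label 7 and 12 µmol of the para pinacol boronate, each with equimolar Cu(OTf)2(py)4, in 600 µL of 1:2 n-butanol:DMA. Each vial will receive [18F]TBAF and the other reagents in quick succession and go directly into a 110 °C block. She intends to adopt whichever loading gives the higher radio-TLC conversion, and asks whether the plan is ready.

Conversion figures for this reaction depend on the order and timing of addition as well as on loading. Stirring copper with fluoride before the boronate goes in increases conversion roughly twofold at 7 µmol and about 1.5-fold at 12 µmol, leaving the two almost level. As written, her plan would favor 12 µmol. She would then use about 70% more precursor per batch for lower conversion than 7 µmol can deliver.

The plan needs a pre-stir. She should dry the fluoride with 0.75 µmol of tetrabutylammonium bicarbonate and dissolve it in 200 µL of n-butanol. Next comes 4.9 mg of Cu(OTf)2(py)4 in 100 µL of DMA, followed by 5 minutes of stirring at room temperature with no boronate present. She can then add 7 µmol of precursor in 300 µL of DMA, stir in the block for 10 minutes, cool, and quench with 1 mL of water. She can expect conversion near 80%.

I recommend dropping the loading comparison and making this sequence at 7 µmol the standard.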